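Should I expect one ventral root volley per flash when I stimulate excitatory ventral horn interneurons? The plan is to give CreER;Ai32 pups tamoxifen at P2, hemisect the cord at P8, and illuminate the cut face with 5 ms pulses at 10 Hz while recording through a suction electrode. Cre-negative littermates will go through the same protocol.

Best answer: Many people would worry about light artefacts at the electrode, but your littermates will reveal those. The weaker link is the short run-up between inducing expression and demanding a function. A protein that starts from zero can spend a long while below its effective concentration.

You are allowing six days for channelrhodopsin to reach a level that fires interneurons, and the root can't tell you whether it has. I would suspect few volleys or none, which you might misread as weak drive to motor neurons.

In one juvenile dorsal horn line, Ai32 responses remain subthreshold a week after tamoxifen and become functional at roughly three weeks, probably as more opsin reaches the membrane. Neonatal ventral cells could differ, but high input resistance is no guarantee: 10 pA for 5 ms moves a 1 GΩ cell with a 30 ms time constant only about 1.5 mV.

Patch labelled cells at P8 under the same illumination and count spikes from rest at 0.1, 2 and 10 Hz. If they don't fire, a three-week wait won't fit your age window, so consider a constitutive driver with suitable specificity. Test that at all three rates too, since reliability varies even without induction, and stimulate only as fast as the cells follow.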